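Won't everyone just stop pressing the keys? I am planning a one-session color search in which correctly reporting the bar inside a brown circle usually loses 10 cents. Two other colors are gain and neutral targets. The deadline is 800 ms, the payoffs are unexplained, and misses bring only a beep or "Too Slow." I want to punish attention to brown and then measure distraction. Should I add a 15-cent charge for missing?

Your proposed charge exceeds the loss, so spotting brown would save money and attention would be rewarded. In one-session color search with your stakes and feedback, people average around two-thirds correct on the losing color despite free misses, though they tail off late. It later distracts no more than the trained neutral color, which should be your baseline.

Match correct counts by always presenting the color with the fewest. Pilot the full session, tracking responses and asking which color lost money. If people learn that and keep answering, run it with misses free.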